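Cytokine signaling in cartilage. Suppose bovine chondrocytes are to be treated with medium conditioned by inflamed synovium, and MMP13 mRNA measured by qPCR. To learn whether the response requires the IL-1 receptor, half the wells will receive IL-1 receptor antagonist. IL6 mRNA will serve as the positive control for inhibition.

A fall in IL6 cannot vouch for MMP13. In cultured human proximal tubular cells given IL-1β, anakinra can lower IL-1β mRNA about tenfold while Fas stays induced, probably because Fas saturates at much lower doses. Cartilage needs its own check.

Measure MMP13 across a dilution series of recombinant IL-1β. Select a concentration that fully induces it and covers the conditioned medium's exposure. Against this, test nontoxic antagonist doses, including vehicle and antagonist-only wells. Use a dose that returns MMP13 to near baseline. If none does, report an unchanged response to the medium as inconclusive.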